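A microbial ecologist would naturally suppose that agarose just keeps cells in place. But embed them before attaching a dye to their new proteins, and the background glows, possibly from dye caught in the gel. Weakly active cells are then scored as inactive.

Now consider a fish immunologist blotting mucus off salmon. Wipes lose the immune protein C5, while gauze loses IgM antibody, probably by binding them. Using one material throughout doesn't make the readings right. In both cases, a mere handling aid seems to keep some of the chemistry for itself.

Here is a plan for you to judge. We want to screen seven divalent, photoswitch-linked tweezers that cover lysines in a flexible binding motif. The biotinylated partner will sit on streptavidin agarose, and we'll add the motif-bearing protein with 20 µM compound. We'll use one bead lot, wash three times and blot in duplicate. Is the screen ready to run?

Notice that every candidate has to stay dissolved beside a vast surface. Small attractions, multiplied across that surface, can remove one molecule and spare its neighbour. Our beads are the gauze, and our tweezers are the mucus proteins. If some are taken up, they will seem feeble, and we'll crown the least sticky.

So it isn't ready. We know that these tweezers can bind glutathione Sepharose, and should suspect streptavidin agarose until checked. Mix bait-free beads with prey and each compound, looking for lingering yellow or added prey retention. For the ranking itself, use anisotropy in solution. Let 50 nM fluorescent motif peptide meet 20 µM tweezer first, because breaking up a finished complex may fail. Then titrate the partner and see how far the apparent KD rises.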